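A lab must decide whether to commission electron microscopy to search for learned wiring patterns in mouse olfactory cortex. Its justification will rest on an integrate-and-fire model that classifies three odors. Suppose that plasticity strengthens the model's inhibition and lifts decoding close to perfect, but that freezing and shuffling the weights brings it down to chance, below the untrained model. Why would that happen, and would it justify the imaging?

**1. Why would the shuffled model fail?**

This collapse occurs in such simulations, but its cause is unknown. Two untested possibilities are that shuffling deprives strongly driven neurons of enough inhibition, destabilizing activity, and that the weights function only under continuing plasticity.

**2. Does the failure show that better decoding required learned wiring?**

No. It shows that this network can be broken. In simple three-stimulus simulations with inputs strongly favoring plasticity, a never-trained random network with the same final excitation/inhibition balance achieves nearly the whole improvement. Stronger inhibition suffices.

**3. What should precede the imaging decision?**

Calculate g, the ratio of inhibitory to excitatory synaptic strength, before and after training. Generate new weights from the starting distribution and multiply inhibitory weights by final g/initial g, with plasticity disabled. Run identical odors through the initial, trained and matched models, fitting each its own readout and scoring held-out responses across seeds. If the matched model recovers most of the gain, remove the claim that this gain requires learned wiring from the case for microscopy.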